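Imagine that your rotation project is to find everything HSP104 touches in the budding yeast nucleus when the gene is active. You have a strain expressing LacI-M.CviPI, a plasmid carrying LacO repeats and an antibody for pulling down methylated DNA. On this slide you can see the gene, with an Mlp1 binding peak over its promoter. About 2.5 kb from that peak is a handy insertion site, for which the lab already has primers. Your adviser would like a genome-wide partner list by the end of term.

A specialist would stop at that figure of 2.5 kb. Mlp1 marks where chromatin attaches to a nuclear pore, so you would be putting your enzyme on a very short leash. Methylation keeps a record of whatever the enzyme meets, and on a short leash it probably meets very little. You could lose most of your distant contacts, sometimes more than nine in ten. And you would get no warning, because the DNA next door would still be beautifully methylated.

So order new primers. First, take each possible insertion and find its nearest Mlp1 peak, looking left and right. Pick one with a gap of about 7–9 kb. Do not go much farther, or your partners will increasingly come from outside pore sites. The handy site is worth keeping only as a way to pick out the closest partners.

Next, put in 256 repeats and induce gently for about two hours. Adjust the inducer until local methylation stands out best against cells that have the enzyme and no array.

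Then pull down, sequence and count reads in each nucleosome-depleted region, because fixed windows wash out the signal. You want a log2 gain over the control above 0.7 and an adjusted P under 0.05. A hit is long-distance if it lies beyond 30 kb or on another chromosome. Always write the leash length next to your total.

Finally, challenge your list. Are the partners bound by Mlp1 more often than nucleosome-depleted regions overall? Do they vanish when you delete both MLP1 and MLP2? Can you confirm a few by targeted 3C?

I should add that the leash is an interpretation, and the distances are a rule of thumb from thin evidence. Building both strains lets you test the spacing yourself. Do not assume that it carries over to other organisms, anchors, array sizes or ligation assays.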